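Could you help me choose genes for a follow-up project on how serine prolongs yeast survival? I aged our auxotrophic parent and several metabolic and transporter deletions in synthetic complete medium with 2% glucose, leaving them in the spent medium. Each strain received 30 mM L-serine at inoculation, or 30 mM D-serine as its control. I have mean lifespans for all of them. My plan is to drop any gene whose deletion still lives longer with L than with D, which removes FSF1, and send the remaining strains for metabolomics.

Your only baseline is 30 mM D-serine, a dose at which D-serine itself can extend lifespan. Your scores therefore measure the advantage of L over D and probably understate the total benefit. The high dose can also conceal a gene's role. Expect loss of FSF1 to block the L response at 5 mM, weaken it at 10 mM, and leave much of it at 30 mM. Keep FSF1 for now and rebuild the shortlist as follows.

1. Age the parent untreated and with each isomer at 5, 10, 20 and 30 mM, using independent replicate cultures. D will probably match untreated at 5 mM and fall between untreated and L from 10 mM upward. Support for that threshold is limited to one strain and medium, so locate yours.

2. At every dose, estimate three differences in mean lifespan with confidence intervals: L minus untreated for total benefit, D minus untreated for control activity, and L minus D for stereospecific advantage.

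3. Retest the deletions at a dose where only L works, then at the higher doses. Include SHM1, SHM2 or MTD1 deletions, which should lose the low-dose response. Give every mutant its own untreated cultures, because some are already long-lived.

4. Check that glucose restriction still extends each unresponsive mutant's lifespan, to show that it remains capable of living longer.

5. Test D for growth rescue of a serine auxotroph, and measure medium pH and acetic acid separately. These help with mechanism, but negative results cannot certify your control. At 10 mM, D can improve survival while neither meeting the serine requirement nor changing pH. Add an osmolarity-matched culture to assess osmotic effects.

6. Advance mutants that lose the low-dose benefit but still respond to restriction. Collect metabolomics samples at that dose, with untreated partners. If you also profile 30 mM, include all three treatments, since the isomers might share an unexplained effect there.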